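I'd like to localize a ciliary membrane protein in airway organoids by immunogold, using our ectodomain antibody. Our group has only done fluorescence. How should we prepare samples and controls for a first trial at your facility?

I'd start with pre-embedding labeling of lightly fixed organoids, without detergent. Your epitope should be external, so this gives good access while preserving ciliary membranes. The main catch is that cilia usually face a sealed lumen, so you must open the organoids or grow them apical-out.

1. Choose cultures with beating cilia, allowing roughly 30 to 50 organoids per condition. Remove matrix with cold recovery solution, avoiding proteases, and gently cut them open. BSA-coated tips reduce losses.
2. Test fixation by fluorescence first, including a permeabilized sample. Compare 4% EM-grade formaldehyde with and without 0.1% glutaraldehyde in 0.1 M phosphate buffer for 30 to 60 minutes. Keep the glutaraldehyde if staining survives.
3. Quench with 50 mM glycine for 15 minutes and block in 1% BSA for 30 minutes.
4. Incubate with primary overnight at 4 °C, at your fluorescence concentration and about three times that.
5. Wash well, apply a 6 or 10 nm gold secondary at about 1:25 for two hours, and wash again.
6. Postfix in 2.5% glutaraldehyde for an hour and deliver cold in buffer, never frozen, for osmication, embedding and sectioning.

Include a no-primary sample, concentration-matched irrelevant IgG and, ideally, knockout or knockdown organoids, which best test specificity. Neighboring nonciliated cells provide a useful internal comparison. A proven surface antibody from the same host species will check the gold reagent.

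Rinse away mucus before fixing, because it blocks access and traps gold. If fluorescence is good but gold is sparse, switch to ultrasmall gold with silver enhancement. If exposed cilia stain only after permeabilization, use ultrasmall gold on permeabilized samples and score both sides of the membrane, since the immunogen doesn't guarantee which side labels after fixation. If fixation destroys staining, label live fragments on ice, accepting some risk of clustering. Tokuyasu cryosections are better if you also need intracellular pools.

Before starting, send us your fluorescence images and antibody details so we can agree on buffers and a delivery date.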